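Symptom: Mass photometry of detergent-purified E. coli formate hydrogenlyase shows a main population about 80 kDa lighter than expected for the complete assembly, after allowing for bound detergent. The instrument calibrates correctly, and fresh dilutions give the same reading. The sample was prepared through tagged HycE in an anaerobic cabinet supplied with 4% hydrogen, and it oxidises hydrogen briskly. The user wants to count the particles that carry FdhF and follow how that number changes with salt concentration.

Remedy: Purify a new batch in air, starting at lysis, from the same fermentatively grown cells. The missing mass is probably FdhF, which is almost entirely lost during preparation under hydrogen even though hydrogenase activity survives. Recalibrating or changing the lysis method will not restore it. Confirm by gel and protein identification that FdhF co-elutes with the Hyc subunits before starting the salt series. Expect a mixture of particles with and without it. Aerobic handling harms the [NiFe] site, so use this batch for binding measurements and keep anaerobic material for activity assays.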